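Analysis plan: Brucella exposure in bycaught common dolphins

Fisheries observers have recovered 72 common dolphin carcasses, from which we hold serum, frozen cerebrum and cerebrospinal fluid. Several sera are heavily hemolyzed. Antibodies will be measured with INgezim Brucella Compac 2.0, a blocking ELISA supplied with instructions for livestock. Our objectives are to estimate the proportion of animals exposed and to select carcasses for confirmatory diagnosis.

The working dilution will be 1:20 (5 µL serum plus 95 µL diluent), with the cut-off unchanged at 40%. The livestock dilutions of 1:5 and 1:10 would overstate exposure because concentrated dolphin serum can inhibit the assay in unexposed animals. A 1:40 dilution sacrifices true positives.

As this setting is provisional, verification will precede screening.

1. We will source sera from culture-confirmed cases and from dozens of captive, previously seronegative dolphins lacking wild contact or compatible history.
2. Each will be run in duplicate at all four dilutions.
3. Inhibition will be plotted as 100 × (1 − sample optical density / negative control optical density).
4. We will adopt the most sensitive dilution that yields no false positives, checking it on independent sera where obtainable.

Seroprevalence, sensitivity and specificity will be reported with 95% confidence intervals, noting that degraded sera may perform differently and faint responses may go undetected. Cerebrum and cerebrospinal fluid from seropositive carcasses will go to a reference laboratory for culture and PCR, regardless of any Rose Bengal result.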